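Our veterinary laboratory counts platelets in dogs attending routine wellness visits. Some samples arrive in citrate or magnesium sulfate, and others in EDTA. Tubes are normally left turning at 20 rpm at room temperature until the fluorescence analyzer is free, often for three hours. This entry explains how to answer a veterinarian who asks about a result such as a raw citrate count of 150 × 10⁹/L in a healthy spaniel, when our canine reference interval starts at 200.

1. Write down the anticoagulant, delay, agitation and counting mode, because the expected bias depends on all four.
2. Multiply a raw citrate count by 1.1, once only. The spaniel's result becomes 165. This corrects dilution but does nothing about clumped platelets, which fluorescence also misses.
3. Choose a loss that matches the handling, as this matters most. In human blood, three hours of gentle rotation costs citrate about 30%, roughly double its loss standing still, so a general allowance of 10–20% is inadequate. Magnesium sulfate holds steady upright but loses about a third when rotated. EDTA hardly shifts. These sizes rest on narrow human evidence and are only a provisional guide for dogs.
4. Calculate fresh count ≈ count / (1 − fractional loss). Here, 165 / 0.70 is about 235, so the dog is probably normal if canine platelets behave similarly. A 15% allowance would have left it below the interval.
5. Give the veterinarian the measured value and identify the estimate as approximate, since individual losses can be far from typical.
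6. Confirm on newly drawn blood counted promptly. A negative smear is insufficient, because a threshold of five platelets per clump misses smaller aggregates.
7. Collect future samples in EDTA unless that animal's platelets clump in it. Otherwise, run citrate at once, or use magnesium sulfate if a wait is unavoidable. Keep these tubes upright and still to limit clumping, inverting only at collection and just before counting.
8. Establish canine figures with paired rotated and stationary tubes. Count each in duplicate at baseline, 15 minutes, and one, two and three hours. For each sample, calculate 100 × (later − baseline) / baseline.
9. Approve a holding time only when the confidence interval for the typical change lies within your allowable bias, such as ±4.5%. Judge the observed time points, because citrate falls steeply early on and a line through the origin exaggerates its stability. Repeat the check for other temperatures, analyzers or transport conditions, and for animals that clump in EDTA.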